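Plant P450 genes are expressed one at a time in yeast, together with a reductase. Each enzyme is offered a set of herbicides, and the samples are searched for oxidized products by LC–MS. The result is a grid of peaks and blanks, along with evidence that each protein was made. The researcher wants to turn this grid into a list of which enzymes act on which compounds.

A peak requires that substrate reach working enzyme and enough product accumulate. Cells impose an uptake barrier, which probably explains their missing nicosulfuron oxidation. Microsomal reactions are brief, an untested explanation for their missing pinoxaden and clodinafop oxidation. Either blank can therefore occur despite expression, and only a positive control on the same herbicide, in the same format, validates it.

Consequently, assay nicosulfuron first in microsomes with NADPH, alongside maize CYP81A9. Where microsomes are unvalidated for a compound, follow blanks by feeding induced cultures for 24 hours and comparing their supernatants with empty-vector yeast by LC–MS.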